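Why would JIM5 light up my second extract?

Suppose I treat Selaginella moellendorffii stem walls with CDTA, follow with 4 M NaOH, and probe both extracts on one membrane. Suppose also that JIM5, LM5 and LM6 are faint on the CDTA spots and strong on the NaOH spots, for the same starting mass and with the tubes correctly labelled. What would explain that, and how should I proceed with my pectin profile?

That is a known pattern in this spikemoss. Its homogalacturonan, galactan and arabinan signals can come mostly from the alkali extract, and JIM5 binds there even though NaOH strips methyl esters.

The reason is unsettled. The pectin might be associated with the rest of the wall differently than in most land plants, or CDTA might have trouble getting into the wall. Your membrane would not distinguish those explanations.

If you doubt the spots, pretreat replicate membranes with increasing amounts of the matching enzyme, such as pectate lyase for homogalacturonan, and look for fading relative to buffer controls. Also try LM19 on the NaOH spots, since it recognizes unesterified homogalacturonan that JIM5 might miss. Make comparisons at unsaturated dilutions.

Those spots cannot report native esterification, and they do not prove good recovery, because most pectic sugars can remain in the pellet. To judge abundance, measure galacturonic acid in the original walls, each extract and the pellet. For the profile itself, keep all three antibodies on both extracts and report both.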